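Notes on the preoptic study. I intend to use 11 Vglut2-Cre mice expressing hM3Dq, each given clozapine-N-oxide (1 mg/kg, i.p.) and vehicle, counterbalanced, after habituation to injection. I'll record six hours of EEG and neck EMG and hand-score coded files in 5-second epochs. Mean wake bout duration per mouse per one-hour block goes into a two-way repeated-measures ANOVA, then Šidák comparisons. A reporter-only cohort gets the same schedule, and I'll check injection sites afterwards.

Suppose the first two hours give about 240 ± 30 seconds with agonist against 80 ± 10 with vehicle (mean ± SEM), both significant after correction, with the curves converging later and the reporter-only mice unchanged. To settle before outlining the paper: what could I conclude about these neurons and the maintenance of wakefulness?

The obvious reading is that activating these neurons sustains wakefulness, with bouts about three times longer for two hours and the effect fading afterwards. The unchanged reporter-only mice argue against an action of CNO alone.

Bout means can be skewed, so could one mouse awake for an entire block produce the difference? That animal would score 3,600 seconds, contributing about 327 seconds to an 11-mouse mean even if all the others scored zero. This already exceeds the observed 240. The spread also rules out a lesser version of the problem: if ten mice stayed near 80 seconds and one lifted the mean to 240, the SEM would be about 160 seconds, far above 30. The increase must be shared across several animals.

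The obvious reading holds. With injection sites confirmed, I can conclude that chemogenetic activation of preoptic Vglut2 neurons is sufficient to prolong wake episodes, supporting a role in maintaining wakefulness. Whether normal waking requires them is a separate question for inhibition experiments. I'll outline the paper around wake consolidation and plot each mouse's paired values.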